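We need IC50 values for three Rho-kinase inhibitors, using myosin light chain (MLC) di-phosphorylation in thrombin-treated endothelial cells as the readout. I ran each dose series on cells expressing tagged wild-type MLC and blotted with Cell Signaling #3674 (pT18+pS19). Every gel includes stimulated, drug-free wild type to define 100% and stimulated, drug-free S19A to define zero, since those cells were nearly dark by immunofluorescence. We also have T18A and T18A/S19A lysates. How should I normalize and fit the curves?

Your zero is S19A, and on immunoblots #3674 recognizes that mutant when only T18 is phosphorylated. The dark staining does not carry over to membranes, and neither does specificity seen with native lysates. Wild type and S19A should both give bands, whereas T18A and T18A/S19A should not. Subtracting real S19A signal would exaggerate inhibition, could produce negative values, and would make the compounds appear to reach 50% at lower doses.

1. Rerun the series with stimulated T18A/S19A as the blank, confirming that it is expressed and gives no phospho-signal.
2. Divide each tagged #3674 band by its total-MLC signal to get R. Calculate percent remaining as 100 × (R − R of the double mutant) / (R of drug-free wild type − R of the double mutant).
3. Fit a four-parameter logistic curve against log concentration for each compound.
4. Run all four constructs on a Phos-tag blot to verify that #3674 marks the two-phosphate position in wild type and the one-phosphate position in S19A.

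Don't rescue the old normalization with an assumed correction factor. The evidence comes from one endothelial cell type and does not predict how strong your S19A band will be.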